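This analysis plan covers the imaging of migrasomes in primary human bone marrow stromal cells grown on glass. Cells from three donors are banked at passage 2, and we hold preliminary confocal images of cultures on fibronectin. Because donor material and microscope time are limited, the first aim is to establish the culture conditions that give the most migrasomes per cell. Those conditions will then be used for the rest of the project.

A quick fibronectin titration would name a best dose while leaving the choice of coating untested. Fibronectin suits crawling cells, which trail fibres that bear migrasomes. Stromal cells also make fibres and migrasomes in place, as their edges retract, so the best surface for migration need not be the most productive. Poly-L-lysine will be our lead condition. At 24 hours, we expect it to yield more per cell than fibronectin, laminins or collagen IV, probably through firmer attachment and retention.

1. We will coat glass with either poly-L-lysine or fibronectin at 5 µg/cm². The solution concentration in µg/mL is 5 × wetted area in cm² ÷ volume in mL.
2. Cells at passages 3–5 will be seeded in low-glucose DMEM with 10% fetal calf serum, sparsely enough to keep fibre networks apart.
3. Cultures will be fixed with paraformaldehyde at 24 hours, because longer culture risks losses through detachment. We will stain with fluorescent wheat germ agglutinin and verify a subset with TSPAN4.
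4. Images will cover each cell's entire perimeter. Counts will include small triangular and large rounded migrasomes along fibres, at junctions and at tips. Detached ones will be logged separately.
5. In each of three independent experiments, we will score over 150 cells per coating for the fractions with fibres and with migrasomes, and over 50 for migrasomes per cell.
6. We will adopt the coating with the higher median count, provided that it leads in every experiment.

The expected ranking rests on limited evidence, so we will estimate the gain from our own data. These counts cannot distinguish increased formation from improved retention. Any later aim requiring migration trails or a physiological matrix will use fibronectin or laminin-411.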